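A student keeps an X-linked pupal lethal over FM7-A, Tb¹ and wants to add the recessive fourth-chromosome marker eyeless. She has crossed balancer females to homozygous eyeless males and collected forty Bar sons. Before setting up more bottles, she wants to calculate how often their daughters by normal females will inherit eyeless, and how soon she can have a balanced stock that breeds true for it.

Progeny counts record only survivors, and FM7-A is an X;4 translocation whose essential X tip and rDNA travel on an unmarked fourth, Ts(4). Each Bar son is therefore Ts(4)/eyeless. Homozygous eyeless balancer males would die, so fixing the marker requires rebalancing, for example over FM7c.

Let t be the share of balancer-bearing sperm carrying eyeless. The resulting daughters lack Ts(4) and have relative survival v. Surviving carriers and noncarriers occur as tv to 1 − t, giving the carrier fraction p = tv/(tv + 1 − t). Because t is unmeasured, estimate p by testcrossing some daughters instead of assuming one half.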